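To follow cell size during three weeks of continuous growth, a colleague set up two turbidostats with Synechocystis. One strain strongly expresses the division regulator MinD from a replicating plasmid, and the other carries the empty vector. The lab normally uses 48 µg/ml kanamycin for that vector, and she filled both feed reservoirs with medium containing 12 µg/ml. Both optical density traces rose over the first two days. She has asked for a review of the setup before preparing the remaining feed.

The detail that stands out is a dosage-sensitive division protein on a replicating plasmid, held at a quarter of the vector's usual dose. That sounds mild, but such strains may sustain only about a tenth. Stronger selection probably favors extra plasmid copies and hence lethal amounts of protein. A turbidostat amounts to continual subculturing, and two days of growth says little about week three. Early growth can put the apparent limit about fourfold too high.

She should restart near the usual dose divided by 15, about 3 µg/ml, and keep a flask at a lower dose in reserve. If new transformants are needed, some low-dose plates would be prudent.

Before mixing more feed, she should run side cultures at 48, 24, 12, 6, 3 and 1.5 µg/ml, with plasmid-free cells at each level to show whether it selects. Another host background would need its own run, since less native MinD might permit a higher dose.

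The essential thing is to carry these cultures through several transfers, pelleting a sample each time. Blue supernatant reveals phycobiliproteins released by lysis. She should check reactor outflow in the same way over several volume changes, because the controller can hold density steady by diluting less while cells are dying.

The feed should contain a dose that supports lasting growth, colorless supernatant and plasmid retention. If that dose spares plasmid-free cells, they could take over the vessel. The answer then is shorter runs from early-passage inocula with frequent plasmid checks, keeping kanamycin below the lytic range.

Both reactors should receive the same final dose. An immunoblot must show more MinD than in the control before she interprets cell sizes, as plasmid detection alone cannot establish that.

These proportions come from limited experience with BolA in Fremyella, and the role of copy number is unproven. Her side cultures will show where the limit for MinD lies.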